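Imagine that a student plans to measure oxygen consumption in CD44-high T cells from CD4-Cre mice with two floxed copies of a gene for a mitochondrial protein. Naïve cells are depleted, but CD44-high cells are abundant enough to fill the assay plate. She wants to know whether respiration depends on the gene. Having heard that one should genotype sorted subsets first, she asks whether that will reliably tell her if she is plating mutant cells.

Yes. Genomic PCR on cleanly sorted subsets directly shows whether they are deleted, undeleted or mixed.

To see why she needs it, let a fraction f of plated cells retain an intact allele and respire at rate U, while mutants respire at rate M. The measured rate per cell is

R = fU + (1 − f)M.

The apparent defect is therefore U − R = (1 − f)(U − M). If half the cells escaped deletion, half the defect disappears. Escapees can fill the CD44-high compartment in mice like hers, so even a severe defect could vanish.

She should sort naïve, CD62L+CD44+ and CD62L−CD44+ cells from both CD4 and CD8 lineages at the assay age, and test for floxed and deleted alleles. For mixtures, the first estimate to try is qPCR, with r = 2^(−ΔΔCt), normalizing the floxed exon to an unaffected locus and to Cre-negative floxed cells. Each escapee retains one or two copies, so f lies between r and min(2r, 1).

She should measure mutant respiration in fully deleted subsets, and report any takeover by escapees as mutants failing to persist or compete.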